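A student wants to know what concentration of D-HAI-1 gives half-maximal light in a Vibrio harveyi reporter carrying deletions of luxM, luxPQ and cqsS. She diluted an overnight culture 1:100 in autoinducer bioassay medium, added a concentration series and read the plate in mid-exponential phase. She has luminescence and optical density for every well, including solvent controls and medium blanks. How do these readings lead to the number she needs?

First list the receptors that can feed the relay, because light depends on their combined activity. In a cell with all three, the phosphorylating input is roughly

K = K(LuxN) + K(LuxPQ) + K(CqsS).

Light rises when K falls far enough for LuxR to accumulate. HAI-1 lowers only the first term, so a freshly diluted luxM luxS mutant can stay almost dark even at a saturating dose. Overnight, its own CAI-1 may lower the third term too.

This reporter lacks LuxPQ and CqsS, leaving K = K(LuxN). Neither missing receptor can hold the light down or respond to background signal. An ordinary dose-response analysis is therefore right.

Calculate R as blank-corrected light divided by optical density, and fit it against concentration c:

R = Rmin + (Rmax − Rmin) × cⁿ / (EC50ⁿ + cⁿ).

Here n describes the steepness. Laboratories report mixed results on the size of HAI-1 responses, so check that the series reaches both plateaus. Then report the fitted EC50 for this strain.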